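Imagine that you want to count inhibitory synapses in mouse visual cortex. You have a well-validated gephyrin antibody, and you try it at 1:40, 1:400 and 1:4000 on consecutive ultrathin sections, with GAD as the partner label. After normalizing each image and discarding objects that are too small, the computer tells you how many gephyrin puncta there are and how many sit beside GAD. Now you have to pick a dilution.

You might pick the highest percentage beside GAD. But dilution removes puncta at synapses and elsewhere about equally, so with this analysis that percentage barely moves. Across your hundredfold range, you could lose half to nearly nine tenths of your detections and see no warning in it. So divide the paired puncta by tissue volume, and dilute only as far as that density holds up. Save the percentage for ranking rival gephyrin antibodies. This pattern rests on little data, mostly for glutamate receptors, so graph both numbers yourselves.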